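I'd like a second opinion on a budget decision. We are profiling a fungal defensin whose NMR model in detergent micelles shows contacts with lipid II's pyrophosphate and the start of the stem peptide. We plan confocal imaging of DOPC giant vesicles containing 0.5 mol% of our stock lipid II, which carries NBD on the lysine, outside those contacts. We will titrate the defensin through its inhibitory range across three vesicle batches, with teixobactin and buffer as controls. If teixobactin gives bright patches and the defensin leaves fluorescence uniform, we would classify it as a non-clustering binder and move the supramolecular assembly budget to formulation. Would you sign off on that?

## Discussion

The decision depends on whether uniform fluorescence can exclude assembly. Three batches reduce the chance of a faulty preparation, and the titration makes a badly chosen dose less likely. Teixobactin patches would show that the labelled lipid can be clustered and that the microscope detects large domains. They would not show that the probe is neutral toward a different peptide.

The lysine lies outside the NMR contacts, which is reassuring for initial binding. However, a micelle model of the binding site does not establish how neighbouring complexes pack on a bilayer. The lysine is only the third residue of the stem, close to the mapped contacts, and could lie at an interface in an oligomer. Attaching NBD adds bulk and removes the side chain's positive charge, so it could obstruct assembly while leaving binding intact. Teixobactin recognises the pyrophosphate and first sugar and tolerates stem variation, making it a poor control for this particular failure.

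Uniform fluorescence is also compatible with oligomers below optical resolution or an evenly spread carpet. In addition, fungal defensins such as plectasin have acidic patches that can bind divalent cations, so assembly could depend on the buffer. More replicates would resolve none of these ambiguities. A false negative is therefore a substantial risk, although the facts do not establish that this defensin assembles.

The budget transfer should not be approved on that result alone. First examine the defensin by atomic force microscopy on supported bilayers with and without unlabelled lipid II, in buffer containing physiological calcium and magnesium. If that also reveals no assemblies dependent on lipid II, moving the money to formulation is reasonable.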